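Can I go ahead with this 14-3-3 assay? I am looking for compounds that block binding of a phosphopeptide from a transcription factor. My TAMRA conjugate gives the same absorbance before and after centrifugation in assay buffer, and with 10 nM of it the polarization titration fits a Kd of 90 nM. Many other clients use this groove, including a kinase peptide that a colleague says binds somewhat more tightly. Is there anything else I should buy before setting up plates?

Keep your conjugate, and just make sure you have the same peptide unlabeled as a control.

Labeling a different client is worthwhile when the peptide you want to block becomes insoluble with a dye, or binds so weakly that a usable signal takes a great deal of protein. Yours survives centrifugation and has a Kd of 90 nM, so neither problem is present. It also reports directly on the interaction you care about.

Calculate total protein as Kd × f/(1 − f) + f × L, where f is the fraction bound and L is total tracer. For half binding with 10 nM tracer, that comes to 95 nM in binding sites. Titrate your unlabeled phosphopeptide to about twenty times its expected inhibition constant, and look for a sigmoidal fall toward free-tracer polarization. Fit the full competitive equilibrium if you want affinities, as IC50 values overstate inhibition constants.

Repeat the curves in your actual plates at your screening DMSO concentration. Then screen, and confirm hits by pull-down with the transcription factor.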